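A transporter biochemist naturally assumes that a plentiful, supposedly permeant reagent will reach a cysteine facing the cytoplasm. Yet it may block binding only partly until enough detergent opens the membrane. In general, a generous dose is no proof of access, and poor access makes a result too small.

**Exercise.**

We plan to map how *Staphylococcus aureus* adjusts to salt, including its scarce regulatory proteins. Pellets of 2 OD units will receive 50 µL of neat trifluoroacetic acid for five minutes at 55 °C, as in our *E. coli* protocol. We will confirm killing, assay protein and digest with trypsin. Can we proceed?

**Solution.** Undiluted acid sounds as ample as the biochemist's reagent, but it faces a much thicker wall than in *E. coli*. Possibly for that reason, expect around two-thirds fewer peptides than with bead-beating. Scarce regulators could drop out and seem uninvolved.

The lysis needs changing, and here the remedy is mechanical, with detergent choice mattering little. Heat each pellet in 500 µL of 2% SDS at 95 °C for 10 minutes. Beat with 0.1 mm silica beads, three times for 45 seconds at 6.5 m/s, then spin and remove the SDS by SP3 bead cleanup. Assess the preparation by peptides identified in *S. aureus*, since a poor one can pass both the killing test and the protein assay.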